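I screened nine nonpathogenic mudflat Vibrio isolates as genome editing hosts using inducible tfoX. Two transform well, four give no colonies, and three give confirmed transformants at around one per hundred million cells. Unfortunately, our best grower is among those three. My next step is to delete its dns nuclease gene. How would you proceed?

First express tfoX and qstR from one inducible operon in your three weak isolates. They may lack sufficient QstR, the second regulator needed for DNA uptake and integration, and deleting dns would leave that shortage in place.

Run replicates against tfoX alone and empty vector with equal donor amounts, comparing transformants per viable cell on a log scale. Gains can exceed a hundredfold, though how often is uncertain. Expect little change in the two strong isolates, and do not count on rescuing the four negatives. Postpone the deletion until you have these counts.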